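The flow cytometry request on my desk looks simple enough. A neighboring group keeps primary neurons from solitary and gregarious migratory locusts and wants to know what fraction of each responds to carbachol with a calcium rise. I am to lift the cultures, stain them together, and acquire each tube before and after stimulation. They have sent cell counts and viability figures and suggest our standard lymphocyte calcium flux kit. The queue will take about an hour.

That queue worries me. Locust neurons in culture soon shunt several common AM dyes into compartments or pump them out. My cytometer cannot see where dye sits, so even bright cells might falsely score as nonresponders, whatever gate I draw.

My first choice is therefore Cal-520 AM, loaded for 90 minutes at 30 °C and 8 µM. It needs verifying in suspension, so I will check for diffuse staining by microscopy and add the ionophore calcimycin (5 µM) to early and late aliquots from both groups. Poor shifts throughout mean revising the loading. Poor late shifts mean staggering it.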